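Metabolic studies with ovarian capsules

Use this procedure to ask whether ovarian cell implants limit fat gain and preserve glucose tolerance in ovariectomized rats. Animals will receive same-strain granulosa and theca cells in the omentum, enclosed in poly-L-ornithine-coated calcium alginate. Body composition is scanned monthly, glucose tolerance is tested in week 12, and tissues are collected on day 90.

1. Assay estradiol and progesterone weekly until day 90, including empty-capsule and ovary-intact controls. Estradiol sometimes declines from about day 40–60, and experience differs by lab.
2. Judge output by that curve, because leanness, low gonadotropins and live cells persist despite declining estradiol.
3. Inspect recovered capsules for mineral, since calcification is the leading suspect.
4. If only estradiol drops for several weeks, compare strontium with calcium gelling before blaming the cells. Strontium prevents the drop in these capsules.
5. Retain calcium where estradiol holds, and adopt strontium where it steadies exposure through glucose testing.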